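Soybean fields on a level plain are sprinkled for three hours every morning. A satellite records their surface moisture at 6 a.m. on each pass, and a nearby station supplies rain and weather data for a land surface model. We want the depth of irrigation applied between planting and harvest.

Each reading reflects water gained minus water lost, and losses depend on timing. Write mean sampled moisture as θ(I, schedule) for total irrigation I. A constant-rate fit finds Î satisfying θ(Î, continuous) = θ(I, pulsed). Linearizing with S = Δθ/ΔI gives

Î − I ≈ [θ(I, pulsed) − θ(I, continuous)]/S.

Pulses can raise even all-day mean moisture. A numerator of 0.01 cm³/cm³ can add 20% or more, and totals can swell by half with correlation intact. Fitting with the actual hours removes this term. Evidence elsewhere is mixed, so evaluate the numerator and S in your model.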